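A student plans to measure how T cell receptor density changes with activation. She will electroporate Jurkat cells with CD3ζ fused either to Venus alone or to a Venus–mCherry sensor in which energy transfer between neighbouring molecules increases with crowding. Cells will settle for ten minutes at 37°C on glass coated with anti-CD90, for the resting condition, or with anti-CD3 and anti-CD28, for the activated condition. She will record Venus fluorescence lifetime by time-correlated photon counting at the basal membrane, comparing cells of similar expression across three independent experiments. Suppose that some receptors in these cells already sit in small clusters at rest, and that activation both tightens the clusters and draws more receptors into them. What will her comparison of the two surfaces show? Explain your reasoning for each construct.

Venus lifetime shortens when energy passes to a nearby mCherry. In the sensor, transfer within each molecule sets a baseline, and acceptors on neighbouring molecules add to it. Resting clusters will already produce some of this extra transfer. Tightening them shortens donor–acceptor distances, while recruitment gives more donors close neighbours, so both changes act in the same direction.

The Venus-only construct has no mCherry acceptor. Crowding might allow transfer between Venus molecules, but this depolarizes the emission while leaving the lifetime essentially unchanged. Local refractive index changes should be small, and this control would reveal them.

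Resting clusters could conceal the response if transfer were already near its maximum. That is unlikely when the clusters are small, can tighten further, and are interspersed with endogenous unlabelled CD3ζ. Ten minutes is also ample for receptor clustering on activating glass.

The sensor should therefore show a shorter mean Venus lifetime on anti-CD3 and anti-CD28 than on anti-CD90, most evidently in clusters. Venus alone should remain near 3 ns on both surfaces, even where it forms brighter puncta. The difference will indicate increased local receptor density, although mean lifetime alone will not separate tightening from recruitment.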